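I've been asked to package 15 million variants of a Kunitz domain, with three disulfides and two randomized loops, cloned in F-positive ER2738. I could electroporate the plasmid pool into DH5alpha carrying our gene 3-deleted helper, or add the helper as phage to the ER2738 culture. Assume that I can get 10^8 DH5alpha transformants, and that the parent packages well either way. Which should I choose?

The obvious fear is a bottleneck at the extra electroporation, but more than sixfold coverage should keep over 99% of equally abundant clones.

The more interesting difference is whether finished particles can get back into the cells making them. When they can, the worst members of a collection may impose their cost on the entire culture. When they can't, each burdens only its own lineage.

ER2738 has pili, and scrambled Kunitz loops might be hard on the host in ways the parent never shows. Superinfection could therefore leave me short of phage. A drop of several logs is known for a helical library, possibly through reinfection, but I can only suspect it with this scaffold and strain.

Since I can afford the transformants, I'll use the F-negative, helper-carrying DH5alpha. I'll purify the pool from helper-free ER2738, electroporate, let the cells recover, and grow them overnight at 32°C under double selection. Alongside, I'll superinfect small cultures of parent, library and a half-and-half mix. A mix far below half the parent's yield would indicate suppression, while a good library yield would let me use superinfection in future. Until then, ER2738 is for cloning, titering and recovering selected phage.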